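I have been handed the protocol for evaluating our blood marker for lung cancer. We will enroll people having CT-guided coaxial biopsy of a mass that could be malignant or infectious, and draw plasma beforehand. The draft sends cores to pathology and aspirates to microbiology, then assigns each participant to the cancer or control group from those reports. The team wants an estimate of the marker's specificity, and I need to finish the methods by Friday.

Specificity depends on my controls being free of cancer. If cores overlook around a tenth of tumors, those people become controls, and the marker gets penalized whenever it correctly flags them.

So I need pathology to see some aspirate too. Once the cores are out, the radiologist can put a 10 mL syringe on the introducer and draw just before pulling it, which spares another needle. Microbiology gets its sterile portions, and what remains goes into formalin for a cell block. I will agree on volumes with both labs and require this for everyone. I would never substitute the block for cores, since it is less sensitive, but they fail in different patients, and together they might halve my hidden cancers.

Either specimen showing malignancy makes a case. A positive culture cannot by itself make a control, so I want surgery, rebiopsy or about two years of follow-up for suspicious lesions.

Support for this is only retrospective and single-center. I will therefore report block-only cancers as a fraction of all confirmed cancers.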